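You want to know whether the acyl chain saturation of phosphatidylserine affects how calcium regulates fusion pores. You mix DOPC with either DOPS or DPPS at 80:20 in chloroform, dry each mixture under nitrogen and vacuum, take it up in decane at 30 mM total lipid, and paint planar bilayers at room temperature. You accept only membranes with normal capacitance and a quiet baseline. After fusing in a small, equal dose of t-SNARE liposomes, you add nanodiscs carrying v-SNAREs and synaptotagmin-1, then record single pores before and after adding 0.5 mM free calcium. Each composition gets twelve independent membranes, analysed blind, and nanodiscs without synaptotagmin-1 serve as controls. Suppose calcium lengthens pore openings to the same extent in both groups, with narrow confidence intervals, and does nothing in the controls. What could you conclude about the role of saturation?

Twelve independent membranes per group, blind analysis and narrow intervals leave little room for a large difference hidden by noise or by my expectations. The nanodiscs without synaptotagmin-1 also make it unlikely that calcium is simply altering the bilayer or that the recordings drift with time. I believe that calcium acts through synaptotagmin, and that it acts similarly in these two sets of membranes.

To say anything about saturation, though, I need the bilayers to contain the lipids I weighed out. DOPS is fluid at room temperature, whereas DPPS melts at above 50°C. A charged lipid with two saturated chains may mix adequately in chloroform yet dissolve poorly in cool decane. It could stay on the glass, remain in aggregates or lodge in the thick rim of solvent around the aperture, leaving the thin film mostly DOPC.

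Would my acceptance criteria catch that? Capacitance depends on the film's area and thickness, and a quiet baseline shows that it is stable and does not leak. Pure DOPC would pass both tests. Replication cannot help either, since all twelve membranes could lose DPPS in the same way.

The preserved calcium response might seem to vouch for the lipid, because synaptotagmin binds anionic membranes. But I have not shown that this response needs phosphatidylserine from the painting mixture. The small liposome dose should contribute little overall, yet any anionic lipid in the nanodiscs would sit right beside the protein, and a reduced amount in the bilayer might suffice. I could therefore get matching results with hardly any saturated lipid near the pore, even if saturation matters greatly.

I cannot tell how much DPPS was lost, so I would report similar responses from the two preparations and draw no conclusion about saturation yet. I would compare the bilayers' surface charge using nonactin conductance, and record pores in DOPC alone. Only matching charge, together with a clearly weaker response in DOPC, would persuade me that saturation makes little difference here.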